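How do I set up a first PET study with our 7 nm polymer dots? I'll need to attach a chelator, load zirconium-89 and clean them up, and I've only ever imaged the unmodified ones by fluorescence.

Use deferoxamine (DFO) as the chelator, and rehearse the chemistry with nonradioactive zirconium first. Assuming your dots have surface amines, I'd do the following:

- React them with a three- to fivefold molar excess of isothiocyanate-DFO at pH 8.8 to 9 for an hour at 37 °C, avoiding Tris. Remove excess on a PD-10 column, then confirm that size and fluorescence are unchanged.
- Neutralize zirconium-89 oxalate with sodium carbonate, buffer with HEPES to about pH 7, and incubate with the dots for an hour at room temperature. Start around 40 MBq/mg, using metal-free, phosphate-free buffers.
- Purify on a fresh PD-10 into saline and sterile-filter. Aim for over 95% purity by radio-TLC in 50 mM DTPA, and check serum stability over your imaging period.
- Inject four or five mice intravenously with 3 to 5 MBq each. Scan at 1, 4, 24 and 72 hours, then count organs against a dose standard. Set future imaging times from these scans, since 7 nm is near the renal filtration threshold, where a size change too small for light scattering to resolve may alter clearance.

Label DFO-free dots alongside, since loosely adsorbed zirconium can masquerade as successful labeling. In mice, rising signal at the joints suggests released zirconium.

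If your dots carry carboxyls, couple amine-bearing DFO using EDC/NHS instead. If they clear within hours, copper-64 with NOTA is a good alternative. Arrange radiation approval and animal housing early, because the 78-hour half-life means storing waste for about five weeks.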